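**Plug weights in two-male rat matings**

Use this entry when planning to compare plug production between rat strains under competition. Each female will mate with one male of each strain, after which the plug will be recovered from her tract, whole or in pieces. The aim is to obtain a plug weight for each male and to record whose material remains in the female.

Do not assume that two pieces represent two males. In bank voles, a split mixed plug has both males' protein in the cervical piece and only the second male's in the rear, and intact plugs can be mixed too. The pattern and its frequency could be different in rats, so test origin first.

1. **Label one competitor.** Supply half his dietary lysine in carbon-13 labelled form for at least 40 days. Feed the other a matched unlabelled diet, so that nutrition is comparable.
2. **Verify full labelling in single matings.** Incomplete incorporation would make some of his protein look like his rival's.
3. **Weigh each plug or piece, then sample both ends.** A single sample can miss a second contributor.
4. **Digest with trypsin and run mass spectrometry.** For an abundant plug peptide containing one lysine, use the heavy (H) and light (L) signals to calculate his share, H / [0.5(H + L)]. The 0.5 allows for only half his lysine being heavy. Confirm with other peptides. Do not convert the share to milligrams, as it represents just the protein sampled.
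5. **Assign weights only to sole contributors.** For mixed plugs, leave both weights missing and report the count. Keep them in the retention data, since both males' material remained. This rule and the next are practical choices, and alternatives may do as well.
6. **Obtain an independent size measure.** Weigh plugs from single matings after at least seven days' rest. If seminal vesicle mass predicts those weights in our rats, use it as an index. Neither figure reveals a male's part of a mixed plug.
7. **For unlabelled animals, first analyse twice.** Compare assignment by position with omission of split plugs, listing omissions and noting that retention was not verified. Sorting by eye is of uncertain benefit and lets intact mixtures through. If the results differ, switch to single matings or labelling.

For a new strain comparison, start the diets now and book the first pairings at least 40 days later.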